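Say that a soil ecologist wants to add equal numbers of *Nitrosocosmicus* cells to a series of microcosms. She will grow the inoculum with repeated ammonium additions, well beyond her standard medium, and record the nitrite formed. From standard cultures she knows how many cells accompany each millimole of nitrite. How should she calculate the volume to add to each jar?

Let X be cell density, N nitrite concentration and Y the cells formed per unit of nitrite. Each interval adds ΔX = YΔN, so X = X₀ + Y(N − N₀) only if Y stays constant. If division stops at Nₛ while oxidation continues, that formula overestimates by Y(N − Nₛ).

Such stalls can occur in heavily fed ammonia-oxidizing archaea, and whether her strain has one needs checking. She should measure cells and nitrite together through the final feeds, for example using calibrated 16S qPCR, and look for ΔX/ΔN falling towards zero. The volume per jar is then the desired cell number divided by the measured final density.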